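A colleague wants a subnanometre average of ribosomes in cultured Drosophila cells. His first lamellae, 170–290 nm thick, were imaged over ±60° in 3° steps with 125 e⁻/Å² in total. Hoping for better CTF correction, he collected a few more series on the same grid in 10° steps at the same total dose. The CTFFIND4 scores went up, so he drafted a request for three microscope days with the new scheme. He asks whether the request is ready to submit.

Review: The request needs revising, because higher scores do not show that the fits reach finer detail. Using n = 120/increment + 1, he has gone from 41 images to 13, roughly tripling the dose in each. Over about this range, untilted lamella fits become more confident while their resolution stays nearly constant. How far they extend is tied to local thickness, probably because defocus differences through the slab blur the outer rings.

He should extract the fitted resolution at zero tilt relative to each lamella and plot it against thickness measured in the tomogram, comparing the two schemes only where thickness matches. The request should then specify milling to whatever thickness gives the fits he needs. Around 180 nm is a provisional upper limit for averaging. The link is correlational, so he should check thickness and fit resolution again on the first new batch.

He should also return to 3° steps. At 10°, patch tracking and ribosome template matching both suffer, and the final map is likely to be worse despite the better scores.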